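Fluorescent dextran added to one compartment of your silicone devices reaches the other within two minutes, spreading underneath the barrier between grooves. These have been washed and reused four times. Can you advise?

The seal between the silicone and the glass has failed, most likely from residue or wear after reuse. Dextran should only pass through the grooves, so I would switch to fresh devices. These are the causes to consider, likeliest first:

1. The sealing face is dirty or damaged. Lift debris with adhesive tape, rinse in 70% ethanol and then sterile water, and dry completely. Discard any device that is nicked, warped or no longer clings to glass.
2. The coverslip is wet or carries coating deposits. Rinse polylysine off thoroughly with water, dry it before assembly, and add laminin through the channels afterwards.
3. Assembly or filling is lifting the barrier. Press lightly until contact looks uniform, pipette gently and keep the aspirator away from channel entrances.

To tell these apart, test an old and a new device on both clean and coated dry glass. If only the old one leaks, reuse is responsible. Leaks only on coated glass implicate the coating, while leaks everywhere suggest handling. Keep the dextran side about 50 µl lower so that flow opposes diffusion, and check after ten minutes and again after your usual treatment time.

If leaks continue, plasma bond new devices before coating, or buy prebonded chips. Treat recent compartment-specific treatments in the reused devices as unreliable, and leak-test a spare from each future batch.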